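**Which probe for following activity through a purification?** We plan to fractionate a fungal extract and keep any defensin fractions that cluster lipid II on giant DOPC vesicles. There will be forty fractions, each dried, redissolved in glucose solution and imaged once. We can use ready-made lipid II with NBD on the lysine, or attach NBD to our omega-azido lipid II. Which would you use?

**Best answer**

You'll be selecting unknown binders with a modified bait. Whatever is added to a bait can exclude the partners that approach at that spot. Something similar happens when proteins are linked to liposomes at random sites: good receptor binders may give no signal, probably through poor coupling or a buried binding face.

Your ready-made bait is modified on its peptide stem, so you risk throwing away the fractions whose defensins need that stem.

Use the azido lipid, which puts the dye at the far end of the tail. A lysine dye can conceal clustering by a stem-engaging ligand altogether, probably by getting in its way, though how often is unknown. React 0.1 mM azido-lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in the dark at room temperature. Purify on DEAE cellulose and screen at 0.4 mol%. Confirm purified hits by atomic force microscopy on bilayers with and without native lipid II.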